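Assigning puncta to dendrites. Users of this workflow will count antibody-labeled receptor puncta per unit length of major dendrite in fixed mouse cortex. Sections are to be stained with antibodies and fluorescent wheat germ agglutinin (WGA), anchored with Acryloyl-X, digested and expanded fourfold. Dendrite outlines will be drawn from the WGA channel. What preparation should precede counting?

1. Secure the outlines first, because standard anchoring retains WGA signal poorly, however bright the initial stain.
2. Apply biotinylated WGA, then streptavidin acrylamide before gelation, and biotin dye after digestion, for brighter signal.

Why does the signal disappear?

That is unsettled. WGA may have too few lysines to anchor, or lose its label during digestion. Streptavidin acrylamide's own anchors help either way.

3. Pilot this beside your usual stain and a no-WGA control, since labs' results differ and evidence for tracing is limited.
4. Switch if your usual outlines are too dim and these clearly outshine both.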